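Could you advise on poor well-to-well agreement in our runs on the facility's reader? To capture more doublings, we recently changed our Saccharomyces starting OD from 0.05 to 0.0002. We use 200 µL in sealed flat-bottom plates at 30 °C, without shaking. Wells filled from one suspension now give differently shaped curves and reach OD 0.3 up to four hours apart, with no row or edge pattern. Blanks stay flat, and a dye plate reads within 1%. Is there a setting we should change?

Raise your starting OD to about 0.01, keeping 200 µL and no shaking. My best bet is that your cells are settling and growing as separate microcolonies. At OD 0.05 they form a fairly even lawn, but at 0.0002 you have only about a thousand founders per well, each dividing where it lands, so growth is patchy. The beam samples a small part of the bottom, and wells with equal biomass can give quite different curves. A uniform dye would not show this.

To check, look at a plate near OD 0.3 under an inverted microscope without disturbing it. Then read it, resuspend each well by pipetting, and read it again. If you see patches and the spread collapses after mixing, you have your answer.

The density you need can vary with strain and reader, so try starting ODs of 0.05, 0.01, 0.002 and 0.0002, based on a cuvette reading, with at least four wells each. Choose the lowest that gives overlapping curves and an even lawn. Also enable multiple read points per well, if available. You will lose little by starting higher, because most of the extra doublings happen below the reader's detection limit. If you need more generations, back-dilute growing cultures into a fresh plate.

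Shaking may allow a thinner inoculum if it keeps the cells suspended, but on some readers it gathers them into clumps. To test it, use continuous orbital or double orbital shaking from the start, since a brief shake before each read may not lift settled yeast. The speed depends on the orbit, but try about 200 to 300 rpm at 3 mm, or 600 to 800 rpm at 1 mm. Drop to 150 µL only if liquid reaches the seal, since smaller volumes encourage mounding. If cells collect in the center, increase the speed or return to static growth.

If the wells still disagree after mixing, suspect clumps in the inoculum or variable recovery from an old preculture. Use log-phase cells, vortex or briefly sonicate them, dilute in steps into warm medium, and keep mixing the reservoir as you dispense. Random sampling of single cells would only give about 3% variation in cell number, which shifts curves by minutes, whereas four hours corresponds to roughly a sixfold difference.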